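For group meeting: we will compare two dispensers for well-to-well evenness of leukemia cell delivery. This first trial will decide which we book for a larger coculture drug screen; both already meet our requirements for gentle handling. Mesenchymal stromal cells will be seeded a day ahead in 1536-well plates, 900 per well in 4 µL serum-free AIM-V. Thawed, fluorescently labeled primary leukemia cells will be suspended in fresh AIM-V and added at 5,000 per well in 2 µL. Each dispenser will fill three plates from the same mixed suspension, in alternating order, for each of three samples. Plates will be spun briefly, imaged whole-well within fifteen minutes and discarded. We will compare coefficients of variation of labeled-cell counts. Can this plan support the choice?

If one dispenser really delivers more evenly, its plates should show a lower coefficient of variation across the three samples. So what else could produce that difference, or hide it?

Settling and clumping come to mind first, since thawed primary cells do both and whichever machine went second could suffer. But you're using the same mixed suspension and alternating the order, so that shouldn't consistently favor either. Any settling inside a dispenser during a run is part of the performance you want to measure.

Could the counts be too noisy? Random sampling of 5,000 cells gives a coefficient of variation of about 1.4%, a low floor shared by both machines. Crowding could be more troublesome, because merged cells would flatten real differences. But a typical well has roughly two square millimeters of floor, and 5,000 cells about ten micrometers across cover around 0.4, or a fifth of it. Some will touch, but that should be a countable layer, with any modest undercount applying to both. Six microliters also fits a standard well.

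What about cells the camera misses or mistakes? The spin brings them down to the imaging plane, and whole-well imaging catches those pushed toward an edge. The stroma is unlabeled, and fifteen minutes leaves little time for it to acquire dye.

Then there's the night in four microliters without serum. Edge wells could lose volume and the stroma could suffer, which might matter in a drug screen. Here, though, you're counting labeled cells just added in fresh medium, before differences in survival or growth have much chance to change their number. Dispensing damage that appears later would be missed, but both machines already meet your handling requirements.

Finally, nine plates each, paired across three samples, should show whether a practically useful difference repeats. If they come out level, either machine is a reasonable booking.

Yes, this plan can support the choice, and I'd run it as written.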